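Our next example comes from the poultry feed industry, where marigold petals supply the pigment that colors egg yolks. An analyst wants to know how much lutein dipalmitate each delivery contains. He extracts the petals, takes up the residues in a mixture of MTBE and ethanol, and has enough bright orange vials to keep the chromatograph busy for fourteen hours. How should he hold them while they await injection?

He should hold them at 20 °C, having extracted with 0.1–0.2% butylated hydroxytoluene to limit oxidation. Refrigeration feels safer, but very apolar esters can drop out of cold solution even when it contains MTBE. The closely related zeaxanthin dipalmitate can lose around a tenth of its signal hourly at 10 °C, probably by crystallizing, which no antioxidant prevents. Lutein esters may behave differently, so he should inject his strongest extract every hour for those fourteen hours and confirm that its peak stays level.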